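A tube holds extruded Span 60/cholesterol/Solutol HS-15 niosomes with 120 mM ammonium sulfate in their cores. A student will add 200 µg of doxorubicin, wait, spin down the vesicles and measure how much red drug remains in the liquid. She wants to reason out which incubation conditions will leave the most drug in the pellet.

Accumulation requires entry and retention. Entry depends on the uncharged fraction, approximately 1/(1 + 10^(8.2 − pH)), which is 0.14 at pH 7.4 and 0.86 at pH 9. This probably explains why alkaline Tris roughly doubles entrapment over PBS. Retention is helped by an acidic core that recharges the drug. Heating to 60 °C, as for liposomes, apparently erodes that gradient and is unnecessary for entry.

She should therefore load in 0.1 M Tris, pH 9.0, at room temperature for about an hour in darkness. Evidence is slim, so a heated aliquot should test this reasoning, while Tris-filled vesicles measure uptake needing no gradient.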